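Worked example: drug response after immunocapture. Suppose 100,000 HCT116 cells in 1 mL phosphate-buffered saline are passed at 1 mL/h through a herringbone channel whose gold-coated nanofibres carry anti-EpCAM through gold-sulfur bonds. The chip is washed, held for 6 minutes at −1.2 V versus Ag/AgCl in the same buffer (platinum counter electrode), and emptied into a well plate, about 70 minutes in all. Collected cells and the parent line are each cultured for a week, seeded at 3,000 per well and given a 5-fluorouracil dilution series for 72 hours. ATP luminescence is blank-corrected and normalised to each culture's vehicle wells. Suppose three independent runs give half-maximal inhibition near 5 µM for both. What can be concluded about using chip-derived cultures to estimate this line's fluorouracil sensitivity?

An HCT116 cell spends about 70 minutes without glucose or serum, under gentle flow and, for part of that time, tethered through EpCAM. This line generally tolerates such handling. Its harshest experience is the six-minute release, when the potential that cleaves gold-sulfur bonds also reduces oxygen, producing local alkalinity and some peroxide. The cell could be injured or pause its cycle, which would matter if fluorouracil were added immediately.

Instead, a survivor has a week, enough for roughly five to eight doublings, to restore its metabolism and dilute out bound antibody. Its descendants are then seeded at the same density as the parent cells and normalised to their own vehicle wells, so losses during release do not masquerade as drug killing.

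Capture might also select EpCAM-rich or unusually hardy cells. However, HCT116 broadly expresses EpCAM, and selection would matter here only if it produced a lasting shift in drug response. The matching results show no appreciable shift.

Chip-derived cultures therefore give a sound estimate of this line's fluorouracil sensitivity under these conditions, with half-maximal inhibition near 5 µM in a 72-hour ATP assay after a week of recovery.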